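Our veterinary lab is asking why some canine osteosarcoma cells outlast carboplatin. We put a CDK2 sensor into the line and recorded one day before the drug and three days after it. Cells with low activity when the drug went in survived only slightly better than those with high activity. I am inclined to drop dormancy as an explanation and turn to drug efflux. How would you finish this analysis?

Numbers like these can arise when a drug sends dividing cells into quiescence, where they survive while still counted as dividing. Read the sensor through all three days before dropping dormancy. Plot survival separately for lineages that began quiet, went quiet, or stayed active. Because switching takes time, also regroup living cells once most switches have occurred and compare subsequent deaths. Then test p21 knockouts against parental cells, with and without carboplatin, confirming that they cannot become quiescent. The evidence comes from one nontransformed epithelial line, so measure how often your cells switch.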